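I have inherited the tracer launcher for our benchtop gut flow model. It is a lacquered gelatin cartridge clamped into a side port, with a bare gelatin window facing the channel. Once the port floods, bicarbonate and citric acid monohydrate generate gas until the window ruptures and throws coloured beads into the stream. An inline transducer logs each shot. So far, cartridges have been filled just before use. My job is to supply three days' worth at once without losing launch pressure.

I should keep the water in the acid and take it out of the surrounding air. This window is a wetted gelatin outlet, and it probably loses strength from the moment the port floods. Since lacquer admits little liquid, the monohydrate's water helps set the pace. If I bake that out, the gas will arrive late and break a softened window, perhaps at less than half the pressure.

My blend will be 1.2 parts bicarbonate to one part undried acid by mass. A size 000 shell takes about 420 mg, so I need to check our cartridge volume. I will mix, load and close the seams with UV-curing glue in a nitrogen-purged box at 15–19% relative humidity. The foil pouches get closed in there too, then heat-sealed. They can sit at room temperature with no desiccant, because both chilling and desiccant make gelatin brittle.

That should hold the pressure, although shots will come later. What if the camera needs a constant delay? Then I would keep the dry box and also vacuum-dry the acid at 55 °C for three nights, which obliges me to shield the window. I would swap the lacquer beside the powder for a more water-permeable polyurethane, then dip body and window three times in 7% enteric polymer in ethanol, choosing one that dissolves above pH 5.5. Polyurethane alone would not restore pressure. The port would get 30 minutes of simulated gastric fluid before intestinal fluid. An hour in acid risks splitting the shell.

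These settings have only modest bench support, from UV-crosslinked capsules with 0.5 mm outlets, and I cannot assume weeks of storage. I will log at least five new and five stored cartridges, with assembly humidity, lag, slope and rupture site. Clumps and wall holes would point to early reaction, and a long wait with sound walls to insufficient water. Finally, the pressure itself must be enough to launch the beads.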